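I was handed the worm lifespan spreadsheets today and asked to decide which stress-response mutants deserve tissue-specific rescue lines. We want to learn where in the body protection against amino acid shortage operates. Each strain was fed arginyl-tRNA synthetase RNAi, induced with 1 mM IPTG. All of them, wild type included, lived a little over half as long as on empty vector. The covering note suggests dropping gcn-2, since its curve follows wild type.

I can't drop anything yet. Wild type has its defenses intact and still died very early, so the knockdown may exceed what those defenses can buffer. In that case, removing one would change little, and a rescue line would have no defect to correct.

Before ordering constructs, I need a gentler stress. I'll induce cultures at 0.1, 0.25 and 1 mM IPTG for three hours, keep bacterial density constant, and start feeding at late L4. I'll match the plates to the cultures initially, since our 1 mM plates could bring strong silencing back. I want the dose that costs wild type about 15–20% of its life. That target rests on little evidence, so I'll carry a neighboring dose forward too.

Every strain then gets RNAi and equally induced empty vector. I'll run log-rank tests against treated wild type, compare 1 − (RNAi mean lifespan / vector mean lifespan), and check by qRT-PCR that silencing is comparable. A real gap may be only about a tenth of lifespan. Mutants that show one reproducibly get rescue lines.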